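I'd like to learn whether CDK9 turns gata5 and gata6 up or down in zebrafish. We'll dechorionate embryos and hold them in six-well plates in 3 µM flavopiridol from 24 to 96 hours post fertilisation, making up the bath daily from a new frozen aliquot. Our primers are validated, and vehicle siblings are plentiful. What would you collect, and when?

Most people would ask whether the drug goes off over three days, but your daily aliquots deal with that.

What you can't renew is an animal that has never met the treatment. A steady intervention often loses its hold on a living system, probably as the system adjusts. In the marine microbe Schizochytrium, even a silencing RNA made from a promoter chosen for constancy represses its target less in older cultures, possibly for want of an amplifying enzyme.

Your bath is the steady input, and CDK9 is the target that may slip free. Here the result can go beyond fading: gata4 is down at 48 hours but up at 96, when gata5 and gata6 are also raised. From the endpoint alone, you would call CDK9 a repressor without grounds.

Continuous flavopiridol need not mean continuous inhibition. Phosphorylation of polymerase II at Ser2, CDK9's target, can be restored by 96 hours, possibly through the accompanying rise in Cdk9 protein. So collect RNA and protein at about 28, 48, 72 and 96 hours. Blot for phospho-Ser2, Cdk9, a loading control and, if possible, total polymerase II. Divide normalised phospho-Ser2 by the same-age vehicle value, and read the genes' direction from the earliest samples with a ratio clearly below one. Treat later reversals as possible rebound even if the ratio stays low.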